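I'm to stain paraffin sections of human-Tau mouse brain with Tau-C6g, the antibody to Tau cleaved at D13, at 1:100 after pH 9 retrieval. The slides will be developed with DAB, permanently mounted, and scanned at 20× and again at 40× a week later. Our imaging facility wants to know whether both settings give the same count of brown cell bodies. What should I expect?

Fading between scans is the obvious worry, but mounted DAB lasts for years.

What makes me pause is counting cells by one antibody's binding in whole tissue. Anything it sticks to makes the same colour, so a count can be credited to the wrong molecule. Under these conditions Tau-C6g labels even wild-type mouse brain, which lacks its epitope, and nobody knows what it binds there. A claim of cleavage would need a denaturing blot against Caspase-6-digested recombinant Tau, and even then a missing band would be inconclusive.

But that error needs a conclusion about what the stain represents, and I'm comparing two images of the same deposit. Every brown cell could be a cross-reaction without changing the answer. Both settings easily resolve cell bodies, so I expect close agreement. I'll stain as planned, count matching fields, and report how well the counts agree.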